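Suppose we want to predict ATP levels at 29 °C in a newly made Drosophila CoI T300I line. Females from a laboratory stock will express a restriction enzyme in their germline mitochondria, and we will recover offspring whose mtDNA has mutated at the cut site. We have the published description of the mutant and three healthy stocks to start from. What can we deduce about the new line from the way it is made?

Selection changes one site, and the remaining mtDNA comes from the mother. The published phenotype therefore reflects T300I plus its donor's haplotype, so matching CoI alone cannot guarantee it. That donor carried CoIII leucine 109, harmless alone but required for temperature lethality. Most stocks, including tested w1118, carry proline, which leaves mutant ATP essentially normal. It follows that you must compare each candidate's mtDNA coding region with the original, choose a homoplasmic leucine match, and transmit it through females. Predict a defect only after confirming both sites in the new line.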